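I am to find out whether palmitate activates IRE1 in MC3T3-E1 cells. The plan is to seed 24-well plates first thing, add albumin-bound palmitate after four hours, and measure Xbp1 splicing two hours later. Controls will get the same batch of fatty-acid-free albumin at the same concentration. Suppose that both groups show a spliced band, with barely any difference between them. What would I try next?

Unequal carrier is the usual suspect with fatty acids, but the albumin is matched, so I can put that aside.

What bothers me is that both groups will be fresh from handling. If preparation itself drives the readout, a control can be perfectly matched and still be far from rest. I remember that certain Candida mutants die during dilution in saline, probably from osmotic shock, and that normalising to untreated cells only fixes the counts if every group suffers equally.

My equivalent of that dilution is the morning's seeding. It would lift the control and probably compress the induction, so I might dismiss a real, weak effect of palmitate. Subtracting the background assumes that the responses add, which may fail as splicing saturates.

In this line, replating alone triggers substantial splicing, highest at about six hours, exactly when I would harvest. It is back to baseline by 24 hours. Since it goes with spreading and persists without trypsin, changing how I lift the cells won't help.

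Before raising the dose, then, I will seed at least 24 hours ahead, thinly enough to stay subconfluent, and repeat the same treatment. I will include 2 mM DTT for six hours as a positive control and harvest everything together. The albumin wells should resemble a culture left alone for 48 hours. If they show more splicing, I will extend the wait.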